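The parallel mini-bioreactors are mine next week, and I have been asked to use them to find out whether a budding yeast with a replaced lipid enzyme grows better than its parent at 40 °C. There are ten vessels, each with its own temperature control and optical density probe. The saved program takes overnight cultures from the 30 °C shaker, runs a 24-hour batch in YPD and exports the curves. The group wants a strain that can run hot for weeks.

The inocula come from 30 °C, so every vessel starts with enzymes and membranes built in comfort. Those may carry both strains for a while. That explanation is untested, but a real advantage can stay invisible for a day or two, however often the probes take readings. Letting a saturated batch run longer adds few doublings, so I need to program repeated batches.

I will give each strain five vessels, each seeded from its own colony, and hold them within 0.5 °C of 40 °C. Every 24 hours I will record OD600, then drain and refill to OD600 0.1. The volume to retain is 0.1 × working volume / measured OD600. I had better extend the booking, because I need about seven cycles, even if the first two look identical, and more if either strain is still drifting.

Once the daily endpoints are level, I will average the last three for each vessel and compare strains with a two-sided Welch's t-test, five values against five. The probe traces from a late cycle will supply growth rates.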